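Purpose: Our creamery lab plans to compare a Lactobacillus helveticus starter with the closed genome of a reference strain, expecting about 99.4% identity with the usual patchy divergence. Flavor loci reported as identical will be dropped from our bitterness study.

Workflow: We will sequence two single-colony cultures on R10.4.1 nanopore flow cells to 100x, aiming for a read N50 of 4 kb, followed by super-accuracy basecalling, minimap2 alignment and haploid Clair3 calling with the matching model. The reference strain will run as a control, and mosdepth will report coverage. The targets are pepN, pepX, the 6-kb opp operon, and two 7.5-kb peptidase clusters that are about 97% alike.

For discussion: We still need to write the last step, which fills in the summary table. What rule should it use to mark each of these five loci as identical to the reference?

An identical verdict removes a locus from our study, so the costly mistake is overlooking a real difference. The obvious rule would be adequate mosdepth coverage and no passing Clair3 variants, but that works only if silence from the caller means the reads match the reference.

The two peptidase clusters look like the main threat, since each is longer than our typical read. What places a read that lies wholly inside one of them? Only the positions that distinguish the reference copies, and our starter need not preserve those. With patchy divergence, part of one copy could fit the other about as well as its own. Reads from both would then pile up together, and a haploid caller facing two alleles might stay silent. An exchange of reads need not alter coverage, and a second colony would repeat it. We cannot tell in advance whether this will happen, so the clusters need evidence specific to each copy.

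We will mark a cluster identical only when de novo assemblies from both cultures span it into both unique flanks and match the reference at every base, with reads anchored in those flanks agreeing throughout. For pepN, pepX and opp, continuous alignments at good depth with no calls and nearly uniform reference support will suffice. Consistent differences earn the label different. Any locus with persistent allele mixtures or incomplete support is unresolved and stays in the study, even if Clair3 called nothing.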